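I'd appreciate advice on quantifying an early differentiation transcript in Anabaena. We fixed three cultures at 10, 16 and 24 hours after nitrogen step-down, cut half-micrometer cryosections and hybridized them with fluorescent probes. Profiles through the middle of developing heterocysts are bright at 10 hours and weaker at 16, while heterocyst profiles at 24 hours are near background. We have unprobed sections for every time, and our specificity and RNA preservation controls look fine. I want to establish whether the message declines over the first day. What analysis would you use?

Your sections are much thinner than a heterocyst, so the knife has opened each cell you are scoring. Probes meet the cytoplasm directly at the cut face.

That matters because intact, ethanol-treated heterocysts can go dark at around 24 hours and label again at around 48. The likely cause is a newly completed envelope that later grows leaky. With whole filaments, I would ask for later harvests before believing a decline. Your probes have no envelope to cross, so you can analyze the series you have in the ordinary way.

Select central profiles by morphology with the probe channel hidden, and keep section thickness and acquisition settings constant. Measure mean fluorescence over the cytoplasm, and compare it with unprobed heterocyst sections of the same stage, since pigment background changes during development. Summarize each culture at each time, and use the three cultures as your replicates.

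If the decrease is consistent among them, report that the transcript falls to near the detection limit by 24 hours, treating the size of the change as semiquantitative.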